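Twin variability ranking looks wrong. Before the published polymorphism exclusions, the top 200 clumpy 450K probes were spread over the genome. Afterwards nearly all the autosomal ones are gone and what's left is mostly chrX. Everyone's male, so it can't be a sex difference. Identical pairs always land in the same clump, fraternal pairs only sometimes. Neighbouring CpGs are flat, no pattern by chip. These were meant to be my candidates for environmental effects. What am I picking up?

Most likely genotype: variants at the CpG or extension base, which would explain the twin pattern and flat neighbours. I suspect your exclusion list covers X poorly or omits it. The Chen 2013 polymorphic list has no X or Y probes, although its cross-reactive companion covers both. Males have one X, so variants give two widely separated clumps that rank highly, and fraternal brothers inherit the same maternal copy half the time.

1. Count the list's chrX entries, checking for X versus 23 naming mismatches. Expect roughly 150 to 180 at allele frequencies above 1%. If there are few or none, refilter with a recent annotation such as Zhou's.
2. Intersect the survivors with gnomAD or dbSNP, including indels, on the matching genome build. Confirm with genotypes, or sequence a few men per clump.
3. Mask those probes, and flag remaining clumps with minfi's gaphunter.

For environmental candidates, rerank by differences within identical pairs, relative to technical noise, and favour regions where neighbouring CpGs agree.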